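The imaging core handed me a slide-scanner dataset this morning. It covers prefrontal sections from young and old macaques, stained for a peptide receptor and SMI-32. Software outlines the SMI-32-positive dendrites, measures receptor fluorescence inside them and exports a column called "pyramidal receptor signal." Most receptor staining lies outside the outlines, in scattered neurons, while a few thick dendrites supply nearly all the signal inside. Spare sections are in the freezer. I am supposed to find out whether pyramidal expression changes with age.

Before comparing ages, I need to know whose dendrites these are. The software treats everything SMI-32-positive as pyramidal, but the antibody also labels some large multipolar neurons that are probably interneurons. The mask could be overwhelmingly pyramidal while all its receptor signal comes from those rare cells. Big, bright profiles are no reassurance, since SMI-32 staining rises with cell size. Antibody controls would pass either way.

I will begin with the full receptor channel. If the positive cells are mostly multipolar and the obvious pyramidal neurons are blank, I should suspect that the thick dendrites belong to interneurons as well.

Then come the two deciding tests, in both age groups. I will reimage the contributing dendrites as confocal stacks and follow them home. A pyramidal call needs a pyramidal soma with one dominant apical dendrite heading for the pia. Several similar radiating dendrites mean multipolar, and anything without a traceable soma gets no class. I will also stain spare sections from the same area for the receptor and neurogranin, where real pyramidal expression should turn up again.

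I want the same receptor antibody and protocol for that run. If a host clash forces a swap, I must still be able to see the large cells, or missing overlap could just mean weak staining. I will add GAD67 and parvalbumin, with SMI-32 if channels allow. Only direct labeling earns "GABAergic," though a GAD67-negative soma does not exclude it.

Today I am renaming the column "receptor in SMI-32-positive profiles, type undetermined." Even "putatively pyramidal" is premature. If both tests support pyramidal identity, I can compare ages in the verified cells. If both oppose it, I will write "multipolar neurons, probably interneurons," and disagreement stays unresolved. The evidence for these exceptions is narrow and their frequency is unknown, so our sections will have to decide.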